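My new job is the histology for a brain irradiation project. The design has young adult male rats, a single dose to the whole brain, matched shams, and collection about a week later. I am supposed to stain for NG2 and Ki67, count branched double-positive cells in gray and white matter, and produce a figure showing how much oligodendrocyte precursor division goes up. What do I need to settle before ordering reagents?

A quick figure would label every double-positive cell an oligodendrocyte precursor cell (OPC), and those two stains do not justify that. Dividing microglia in rats like ours can be NG2-labeled too, some likely through NG2 of their own. Picking the nicely branched cells won't help me, since most dividing microglia stay branched.

The timing makes this worth my attention. In young adults, a week after 10 Gy, dividing microglia are up about eightfold. Dividing presumptive OPCs rise roughly two- to sixfold by region across adult ages. I expect a real precursor response, then, but lumping the cells together may magnify it.

First, I'll order an Iba1 antibody that is compatible with the other two, and stain a few irradiated and sham brains for all three. I need each stain alone to check channel spillover, plus a section without NG2 primary for background.

Next, I'll collect confocal stacks at 0.5 µm intervals. To call a cell Iba1+, I must see Iba1+ cytoplasm around the Ki67+ nucleus itself.

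Then comes the number that matters most. For each group and region, I'll divide the triple-positive count by the whole NG2+/Ki67+ count to get c. My corrected fold change is the pooled one multiplied by (1 − c_irradiated)/(1 − c_sham). Supposing c were 0.1 in shams and 0.4 after irradiation, an apparent sixfold rise would really be fourfold. With equal values, the fold change would stand, although the densities would still be too high.

If c is appreciable in either group, my first move will be to restrict presumptive OPCs to Ki67+/NG2+/Iba1− cells. I'll save sections for NG2, Iba1 and PDGFRα, to see whether the cells I keep have PDGFRα and the ones I drop lack it. The figure would then show both dividing populations per cubic millimeter in each region.

If c is tiny in both groups, I'll plot the pooled counts. Iba1 and PDGFRα both go on today's order.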